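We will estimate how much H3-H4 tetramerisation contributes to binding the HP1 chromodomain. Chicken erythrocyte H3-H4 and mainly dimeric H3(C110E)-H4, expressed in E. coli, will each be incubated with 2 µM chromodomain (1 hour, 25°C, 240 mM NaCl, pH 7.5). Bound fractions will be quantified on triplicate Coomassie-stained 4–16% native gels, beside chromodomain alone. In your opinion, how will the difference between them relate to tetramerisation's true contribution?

The comparison isolates tetramerisation only if both preparations offer the chromodomain the same binding site. That site is the H3 tail carrying di- or trimethylated lysine 9, whose methylammonium group sits in an aromatic cage. Chicken erythrocytes supply H3 with this mark on a substantial fraction of molecules, and it survives extraction. E. coli supplies H3 without it. The change of source therefore removes the main recognition feature along with the tetramer interface.

This effect is large. Methylated tails bind with dissociation constants of roughly a few to tens of micromolar, whereas unmethylated tails bind at least about a hundredfold more weakly. At 2 µM chromodomain, roughly 10–40% of methylated tails could be occupied, against well under 1% of unmethylated ones. By comparison, C110E disrupts the H3-H3 interface far from the flexible tail. An isolated chromodomain is monomeric and binds one tail, so it should gain little from a tetramer presenting two.

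The buffer and gel also affect the result. The 240 mM salt weakens nonspecific electrostatic binding, leaving recognition more dependent on methylation. Electrophoresis separates weak complexes from their free components and lets them dissociate, while Coomassie misses faint bands. These losses could shrink or even hide the chicken signal, but they cannot make the comparison specific to tetramerisation.

The difference will most likely greatly overestimate tetramerisation's contribution. Chicken H3-H4 should show some binding and the recombinant mutant little or none, even if the true contribution is zero. The appropriate comparison is recombinant wild-type against C110E, with identical K9 methylation installed in both, for example by peptide ligation, and with equal H3 concentrations. Adding unmodified recombinant wild-type H3-H4 is a quick check, since it should bind as poorly as the mutant despite being able to form tetramers.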